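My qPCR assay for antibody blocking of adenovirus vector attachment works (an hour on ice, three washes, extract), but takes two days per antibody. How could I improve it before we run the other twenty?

I'd move to 96-well plates and replace the extraction with direct lysis, since extraction and handling antibodies one at a time are probably where your two days go.

1. Lyse in the well. After the last wash, add 50 µl of 10 mM Tris pH 8 with 0.5% Tween 20 and 200 µg/ml proteinase K. Incubate sealed at 56°C for an hour, transfer to a PCR plate and heat at 95°C for ten minutes. Dilute fivefold and use 2 µl per reaction.

2. Keep the binding step and three washes as they are, but use a multichannel pipette and a chilled metal block. If your cells lift easily, coat with poly-D-lysine or wash them in suspension in V-bottom plates.

3. Screen before titrating. Twenty antibodies at two concentrations, say 2 and 20 µg/ml, in triplicate fit on two plates with controls. Save full curves for the blockers.

4. Duplex the vector assay with a single-copy cellular gene if you use probes. This corrects for cell loss without doubling the reactions. Expressing results relative to virus alone also spares you a standard curve on every plate.

5. Put virus alone, irrelevant IgG, cell-free wells and a known blocker on each plate. An antibody you have already tested will do, or soluble fiber knob of the matching type.

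Before committing, run one previously tested antibody by both methods, and check that a fourfold dilution of lysate shifts the Cq by about two cycles. A smaller shift suggests inhibition, so dilute further or fall back on a 96-well magnetic bead extraction. Lysates keep at -20°C, so you can bind everything one day and run the PCR the next. With a repeat, the screen should take about a week.

Flow cytometry with fluorescent vector is quicker if you expect hundreds of antibodies, but for twenty, validating the labeling would probably cost more time than it saves.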